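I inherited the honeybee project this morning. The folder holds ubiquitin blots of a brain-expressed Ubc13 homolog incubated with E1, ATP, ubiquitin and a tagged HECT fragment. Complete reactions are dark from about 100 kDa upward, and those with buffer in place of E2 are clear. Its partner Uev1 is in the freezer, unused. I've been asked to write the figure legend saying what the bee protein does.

A quick legend saying "transfers ubiquitin" would mistake needing a protein for needing its chemistry. An unchargeable E2 can make a HECT fragment smear, though that is sparsely documented. I need a folded Cys-to-Ala active-site mutant that fails beside equally concentrated wild type. I also need a thioester, made without ligase or Uev1, that shows on a nonreducing gel and vanishes with DTT. I'll run ligase reactions with and without Uev1, checking monoubiquitination and free chains before calling anything negative. Today's legend can only say that conjugation requires this preparation.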